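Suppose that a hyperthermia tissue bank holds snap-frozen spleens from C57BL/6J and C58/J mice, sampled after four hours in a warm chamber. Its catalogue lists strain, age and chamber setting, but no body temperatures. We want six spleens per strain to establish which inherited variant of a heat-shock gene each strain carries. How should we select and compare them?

Degraded DNA might be the first concern, but snap-freezing preserves it well. A subtler issue is that an external setting is our only record of an internal state. Converting between them with one group's rule makes other groups look falsely similar.

That could certainly happen here. A 38.5 °C chamber holds C57BL/6J at 39.5 °C but pushes C58/J above 40 °C, and C58/J needs only about 33.5 °C. Spleens matched by setting could therefore have experienced different temperatures, spoiling a comparison of gene expression.

For that difference to matter, though, the measurement must respond to heat, and an inherited variant was fixed at conception. Take any six well-preserved spleens per strain, extract DNA, amplify the region and sequence it with the usual controls. There is no need to match chamber settings or reconstruct body temperatures.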